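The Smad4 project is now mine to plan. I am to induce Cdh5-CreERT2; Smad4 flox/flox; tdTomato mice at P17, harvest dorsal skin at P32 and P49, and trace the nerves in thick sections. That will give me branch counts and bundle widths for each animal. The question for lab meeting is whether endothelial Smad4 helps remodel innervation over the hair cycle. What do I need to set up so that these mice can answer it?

Before anything else, I must establish whether perineurial cells express Smad4 and lose it in this cross. These cells wrap nerve bundles and make some VE-cadherin, and a P17 induction will recombine them along with the endothelium. However good my tracing is, it cannot reveal which of the two is responsible.

I will book a sort of tdTomato-positive cells from knockouts and induced Smad4-intact controls. Roughly a seventh should be perineurial, so testing the whole pool would mostly tell me about endothelium. I need to look separately at cells without Pecam1 that express Krt19, Slc2a1, Itgb4 and Perp. Labeled Schwann and mural cells get the same examination, given their weak Cdh5 expression.

For the sections, I will order a CD31 antibody to use alongside neurofilament. Nearly every thick bundle has a VE-cadherin-positive sheath, so I will only call a red tube a vessel if it has CD31.

Should the sheath express and lose Smad4, I can probe its role with Krt19-CreERT, which leaves skin vessels alone. Removing Alk1 that way makes labeled nerves thinner and more branched, so a sheath defect can alter exactly what I am measuring. I would give 200 µg/g tamoxifen at P17 and score branches per labeled nerve at P32 and P49 against controls at the same hair-cycle stage. Follicles also recombine, so I would record their shape and cycling. With such sparse labeling, I could not treat normal nerves as evidence for vessels by elimination.

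My slides will say "Smad4 deletion in Cdh5-expressing cells". If only endothelium both expresses and loses the gene, I will change that to "endothelial". If another labeled population does too, I will start a cross with an endothelial driver verified to spare it.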